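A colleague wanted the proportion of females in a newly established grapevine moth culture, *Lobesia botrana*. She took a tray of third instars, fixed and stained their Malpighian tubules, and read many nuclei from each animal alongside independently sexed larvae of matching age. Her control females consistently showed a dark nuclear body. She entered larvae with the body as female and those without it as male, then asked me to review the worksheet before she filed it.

The dark body forms when copies of the W chromosome clump together in a female's polyploid nuclei. In this moth it can dwindle or vanish in the very large nuclei of fifth instars, making negatives at that age ambiguous. Her larvae, however, were third instars, in which the body is plain, as her controls bear out. Absence can therefore be read as male. I told her that the calls were sound and that she should divide the female count by the total and file the worksheet as it stood.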